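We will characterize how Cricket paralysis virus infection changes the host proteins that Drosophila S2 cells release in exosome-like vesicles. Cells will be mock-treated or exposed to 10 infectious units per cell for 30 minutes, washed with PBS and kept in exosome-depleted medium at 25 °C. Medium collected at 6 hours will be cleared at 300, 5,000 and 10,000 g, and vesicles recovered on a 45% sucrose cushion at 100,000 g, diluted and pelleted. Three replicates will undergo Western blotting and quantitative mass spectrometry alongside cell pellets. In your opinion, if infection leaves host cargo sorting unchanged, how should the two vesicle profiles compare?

Cricket paralysis virus is lytic, so the first question is whether ruptured cells will contribute to the harvest. That could add ribosomal, nuclear and other intracellular proteins and mimic altered sorting. At this dose, however, S2 cells at 6 hours are making virus but should still be largely intact, with substantial lysis coming hours later. The wash removes most of the inoculum, and the clearing spins remove the occasional dead cell and large debris. Free virions, at roughly 1.34 g/ml, are also denser than the cushion, at about 1.20 g/ml, and tend to sink into it while vesicles collect at the interface. Lysis is therefore unlikely to distort this comparison.

If sorting is unchanged, the mock and infected vesicles should contain essentially the same host proteins in similar proportions, with normalized ratios clustered around one and comparable vesicle markers on the blots. Any protein whose cellular abundance changes should shift correspondingly in the vesicles, leaving its vesicle-to-cell ratio unchanged. Viral proteins may appear in the infected samples, but the host profiles should closely match.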